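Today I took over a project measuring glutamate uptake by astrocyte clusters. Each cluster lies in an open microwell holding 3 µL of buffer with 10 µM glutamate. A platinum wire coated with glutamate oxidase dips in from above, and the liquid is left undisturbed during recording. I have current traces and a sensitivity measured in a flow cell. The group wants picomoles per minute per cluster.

These traces arise in two stages: the oxidase makes hydrogen peroxide from glutamate, and the wire detects that peroxide. A flow cell sweeps away whatever escapes the coating, but my well retains it. Dividing by sensitivity could therefore count old peroxide as remaining glutamate and understate uptake. Here is my plan.

1. I will test for buildup first, since that decides everything else. Each well gets an enzyme-free, hydrogel-coated wire, and some wells get no cells. I will match our volume, concentration, and duration. If the extra wire reads little and cell-free wells read correctly after allowing for evaporation, ordinary calibration will do. Otherwise I continue.

2. I will record for hours, until the slow decay is evident, bracketing each run with calibrations because peroxide degrades the enzyme.

3. I will measure the clearance constant kP in an identical still well containing only peroxide in buffer.

4. From liquid height, I will fit volume as V = V0 − Et, then convert background-subtracted current I to y = I·V/V0.

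5. For glutamate amount g and peroxide amount p, I will write dg/dt = −kg and dp/dt = kE·g − kP·p. Since y follows p, I fit y = a·exp(−kP·t) + c·exp(−kt). My measured kP tells me which exponent is which.

6. The cells' share is kS = k − kE. For a thin coating collecting half its peroxide, the enzyme's share is kE ≈ S/(F·V0), with sensitivity S and Faraday's constant F.

7. Concentration is then C = C0·exp(−kt)·V0/V, and uptake is kS·C·V. Using inverse minutes, micromolar, and microliters gives picomoles per minute.

8. I will check that similar wells share kP and that cells lower the enzyme-free signal. Complex fitted exponents would suggest transport delays, making their real parts only rough rates.

I am assuming good mixing, linear response, first-order uptake, and no peroxide removal by cells. That last assumption is doubtful for astrocytes, and the approach lacks independent validation, so I will also assay leftover glutamate.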